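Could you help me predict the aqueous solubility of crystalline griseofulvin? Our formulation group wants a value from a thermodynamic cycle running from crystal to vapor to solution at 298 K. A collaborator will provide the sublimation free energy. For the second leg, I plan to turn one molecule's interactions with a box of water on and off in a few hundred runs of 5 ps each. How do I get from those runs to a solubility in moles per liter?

Your solubility depends exponentially on the hydration term, with 5.7 kJ/mol amounting to a factor of ten. At this speed, ordinary linear coupling can contribute about 2 kJ/mol of extra error, rising to around 10 if the soft-core settings are poorly tuned. Use enveloping distribution sampling (EDS) with negative smoothness. It nearly always dissipates less work, chiefly because the cavity opens sooner and more gently, and a bulky drug stands to gain most.

1. Let A be the drug decoupled from water and B the fully interacting drug. Retain soft-core Lennard-Jones and electrostatic terms. The AMBER18 form with α = 0.5 and β = 12 Å² will serve.

2. Equilibrate both states, save starting snapshots, and record the mean μ and standard deviation σ of U_B−U_A in each.

3. Calculate the smoothness, s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). The factor −10 works in simple models and is a starting value here. Let the offset follow E(λ) = (1−λ)μ_A + λμ_B.

4. Implement U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)], for example in a custom integrator.

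5. Switch λ from 0 to 1 from the A snapshots and from 1 to 0 from the B snapshots, counting the work of changing both λ and E. Keep your 5 ps, where most solutes approach 4 kJ/mol accuracy. Neither coupling is dependable at 1–3 ps, and both reproduce equilibrium values by 10 ps.

6. Combine the two sets of work values with the Bennett acceptance ratio, then add E(1) = μ_B to obtain ΔG_hyd. The switches end in a shifted state B, so omitting this correction would put the whole offset into your exponent.

7. Ask your collaborator for ΔG_sub referred to a 1 mol/L gas, so that the legs share a standard state. Then give the formulation group S = (1 mol/L) exp[−(ΔG_sub + ΔG_hyd)/RT] as an order-of-magnitude prediction.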